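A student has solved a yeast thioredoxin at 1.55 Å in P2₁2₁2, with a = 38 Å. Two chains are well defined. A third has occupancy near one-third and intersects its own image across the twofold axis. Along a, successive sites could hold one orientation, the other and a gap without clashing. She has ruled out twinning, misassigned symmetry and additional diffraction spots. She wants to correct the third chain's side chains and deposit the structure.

Question 1. What should she set up before rebuilding?

She needs an artificial supercell with a = 114 Å, since no contour level untangles the superimposed orientations. Keeping the space group and checking the packing, she includes three translated copies of each ordered chain and one nonoverlapping third chain, all fully occupied. She reindexes the data as (3h, k, l).

Question 2. Why must unmeasured reflections also receive free-R flags?

Extending the flags, with old assignments preserved, makes REFMAC5 supply calculated terms for those reflections. These separate the orientations in the 2mFo−DFc map. They also make up two-thirds of its terms, so a good fit proves little. The method rests on one structure, and she should check geometry and rotamers every round.

Question 3. How does she reach a model for deposition?

Each round, she corrects the third chain and one copy of each ordered chain, regenerates the duplicates and refines with NCS restraints. Finally, she collapses to the 38 Å cell, sets the third chain and its solvent to 0.33, refines once against the original data, and checks R-free and difference density.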